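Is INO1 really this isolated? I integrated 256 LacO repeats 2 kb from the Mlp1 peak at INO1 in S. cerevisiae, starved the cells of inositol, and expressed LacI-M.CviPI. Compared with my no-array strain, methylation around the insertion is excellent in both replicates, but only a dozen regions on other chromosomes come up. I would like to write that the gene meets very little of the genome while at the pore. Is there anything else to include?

That sentence would attribute to INO1 something that may come from where you put the repeats. At 2 kb from a pore attachment site, expect only a fraction of the distant contacts visible from 6–9 kb, sometimes less than a tenth. The likely reason is that DNA held at the pore barely moves, although that mobility has not been measured directly. Your excellent local signal cannot settle this, since neighboring DNA gets methylated at either spacing.

Build one more strain with the same array about 7–9 kb from the peak, making sure you have not landed beside another Mlp1 site. Keep the induction, control and calling thresholds unchanged. Then compare the numbers of hits on other chromosomes or more than 30 kb away, stating the spacing next to each.

If the list expands greatly, the isolation was a feature of the first insertion. If it stays short, your claim is much better supported. Keep the original dozen in any case, because a close array tends to pick out the gene's closest partners.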